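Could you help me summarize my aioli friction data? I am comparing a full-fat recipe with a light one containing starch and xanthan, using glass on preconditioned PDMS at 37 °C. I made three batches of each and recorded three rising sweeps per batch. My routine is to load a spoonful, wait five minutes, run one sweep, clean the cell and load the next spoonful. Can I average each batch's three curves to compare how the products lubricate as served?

Yes, you can average them. Trouble arises when one portion is swept repeatedly, because shear and warmth change different recipes at different rates, and the sweeps must then be kept apart. You reload after every sweep, so all your curves describe nearly intact aioli with the same history.

At each speed, add the three friction coefficients and divide by three. Then calculate each recipe's mean and standard deviation from its three batch means, and plot both recipes against log speed. There is no reason to exclude any batch's first curve.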